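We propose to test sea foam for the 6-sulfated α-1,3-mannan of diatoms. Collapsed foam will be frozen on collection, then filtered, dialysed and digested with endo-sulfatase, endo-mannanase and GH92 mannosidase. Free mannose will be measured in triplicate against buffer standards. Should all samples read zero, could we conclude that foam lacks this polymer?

Review: Decay in transit would be the usual objection, but immediate freezing answers it. My concern is that a complex mixture is being judged against clean standards. Bystanders in a sample can weaken the detecting reaction, and the standards never feel it. In competitive antibody assays of vaccines, the preservative thimerosal lowers the signal in just this one-sided way. There, less signal means more antigen, whereas here it would suggest absence.

Dialysis leaves the foam's other polymers in your digest. Their effect is untested, but working enzymes can be wholly inactive on diatom exudate before anion exchange, perhaps because of other sulfated glycans. Your zeros would be inconclusive.

Please fractionate by anion exchange in salt steps up to 2.5 M NaCl, locate the mannose-rich fractions by acid hydrolysis, and desalt them. Add an exo-acting mannose-6-sulfate sulfatase too, because your three enzymes yield mostly the sulfated sugar and little free mannose. Claim "not detected" only if added mannan gives as much extra signal in the purified sample as in buffer.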